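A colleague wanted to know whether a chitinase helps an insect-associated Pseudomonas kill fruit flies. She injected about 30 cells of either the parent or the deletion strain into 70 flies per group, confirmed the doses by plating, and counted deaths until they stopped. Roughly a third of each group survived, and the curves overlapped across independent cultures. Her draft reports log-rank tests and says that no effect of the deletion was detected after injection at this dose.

Matching curves can mislead when the inoculum kills every animal given the parent, because a slightly weakened mutant may overwhelm the host too. That situation calls for retesting just below the fully lethal dose. Here, however, about a third of the flies survived the parent, so the assay already had room to show reduced killing. Diluting further is unlikely to help. Her doses matched, the log-rank comparison is appropriate, and her conclusion is properly limited. She should submit the analysis as planned, giving time to death and final survival for both strains.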